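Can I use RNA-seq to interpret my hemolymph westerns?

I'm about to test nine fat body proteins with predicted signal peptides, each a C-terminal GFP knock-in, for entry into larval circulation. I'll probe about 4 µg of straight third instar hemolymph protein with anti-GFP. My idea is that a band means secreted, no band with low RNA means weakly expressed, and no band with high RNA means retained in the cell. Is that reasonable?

Neither of your "no band" rules is safe. Even proteins known to circulate go undetected in this assay about half the time or more, though don't take that number as exact. RNA-seq won't settle it, because transcript abundance can fail to predict which ones show up.

What you need is a handful of known circulating proteins, tagged the way yours are. Blot them next to an untagged stock at 4 µg and, say, 16 µg, which lets you check the unsettled question of whether more sample helps. Count how many lack a band of the expected size above background. Then compare with your nine at the same load. If both sets are similarly patchy, the assay alone could be responsible, although any given candidate might still be retained.

For controls missing at both loads, I'd try a GFP pulldown first, and rely on it only if it brings them back.

If practically all the controls appear at one load, use it and give your negatives more credit. If lots are missing, mark your blanks as undetermined and get a second assay before abandoning them.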